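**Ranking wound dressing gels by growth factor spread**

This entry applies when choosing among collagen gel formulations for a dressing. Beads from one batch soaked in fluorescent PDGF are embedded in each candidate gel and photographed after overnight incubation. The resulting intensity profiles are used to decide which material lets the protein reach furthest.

1. Measure just inside every bead's rim at one unsaturated exposure, subtracting blank-bead background. Some gels may drain identically loaded beads faster than others.
2. Add images at one, two and four hours, adjusting after a pilot because the timing is unestablished for gels. A faint overnight halo may have been strong earlier.
3. Rank gels only at times when rims match, so that differences reflect the material.
4. Report depleted endpoints as inconclusive about spread. Dividing by final rim intensity overlooks the earlier output that built the halo.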